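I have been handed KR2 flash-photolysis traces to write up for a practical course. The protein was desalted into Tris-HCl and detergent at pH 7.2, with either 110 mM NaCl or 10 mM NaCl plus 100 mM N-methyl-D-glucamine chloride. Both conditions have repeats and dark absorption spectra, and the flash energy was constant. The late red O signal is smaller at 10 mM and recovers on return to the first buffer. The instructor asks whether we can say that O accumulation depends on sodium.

Before assigning a signal at reduced sodium, I want to know what else the pump could take up. Trouble arises when KCl replaces NaCl, because KR2 weakly transports potassium at around 100 mM. That can leave a small O signal which gets credited to sodium. Such an experiment needs a potassium-free comparison with the same residual sodium.

Here the replacement is N-methyl-D-glucamine, which is bulky and not transported, and neither buffer contains potassium. Ionic strength, chloride and pH are also equal. The ordinary reading holds, and I can analyse the files as they stand.

1. I will subtract the pre-flash baseline from every trace and exclude the brief interval contaminated by scattered laser light.
2. I will divide each trace by its sample's dark retinal absorbance, so that dilution during desalting cannot pass for a sodium effect.
3. I will measure the O peak at the same wavelength in both conditions, finding the maximum separately in each because its timing may shift.
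4. I will plot the individual repeats with their means and report the difference with its uncertainty.
5. I will show the recovery in the original buffer beside them, since it argues against permanent damage during the exchange.

Provided the difference exceeds the scatter, my answer is yes: O accumulation depends on sodium in this preparation at pH 7.2. No additional buffer is needed for that statement.

I will word the handout in terms of O accumulation, as the instructor did. Peak height can change without transport changing, so I will not turn it into a pumping rate or a claim about protons. Reports on KR2's ion dependence vary among laboratories, and the handout will ask students to check the decrease and recovery in their own traces.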